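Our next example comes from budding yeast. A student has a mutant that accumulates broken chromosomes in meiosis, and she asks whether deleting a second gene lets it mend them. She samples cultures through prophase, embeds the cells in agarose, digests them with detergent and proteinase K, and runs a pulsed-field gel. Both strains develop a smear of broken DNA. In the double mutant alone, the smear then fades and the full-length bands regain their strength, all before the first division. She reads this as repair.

Should she wait for the second division? With plant chromosome spreads we would, because a univalent can appear whole while cohesion probably holds its broken pieces against the sister. But remember the proteinase K. It has destroyed cohesin, so every DNA molecule runs according to its own length, and a broken one cannot borrow support from its sister. She can measure broken DNA as a fraction of total lane signal and compare the strains over time, as usual. Breaks appeared and full-length molecules returned, so her reading is sound.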